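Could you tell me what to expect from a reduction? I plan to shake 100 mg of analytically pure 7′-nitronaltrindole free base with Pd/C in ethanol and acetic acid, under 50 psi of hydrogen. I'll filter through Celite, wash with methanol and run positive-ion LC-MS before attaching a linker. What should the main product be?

You are exposing a molecule with several reactive sites to an active catalyst, and preparations like that can add groups nobody ordered. Proteins made in cell lysate, for instance, can come out carrying phosphates from the lysate's own enzymes.

With your substrate, hydrogenation over Pd/C in HCl buffer can divert some product into a monochlorinated amine, 34 Da heavier and easily dismissed as over-reduction. The chlorine is probably on the phenol ring. The mechanism is unknown, but any mechanism needs a chlorine source, and your free base, solvents and acid supply none.

Expect 7′-aminonaltrindole at m/z 430.21. Run the reaction in acetic acid as written, confirm in your usual purity check that the precursor at 460.19 has gone, and proceed to the linker.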